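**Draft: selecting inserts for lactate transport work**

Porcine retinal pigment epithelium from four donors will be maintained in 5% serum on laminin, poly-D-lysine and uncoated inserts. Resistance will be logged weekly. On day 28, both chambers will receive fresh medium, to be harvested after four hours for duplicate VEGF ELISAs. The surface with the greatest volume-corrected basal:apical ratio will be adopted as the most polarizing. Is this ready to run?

**Comments**

The numerator of this score is collected across a layer that changes from group to group, while the denominator is not. A loss affecting just one side of a ratio doesn't cancel, and can pass for a biological difference.

Here the coatings may capture basal VEGF, and the short interval may also miss slow apical clearance. Although neither mechanism is confirmed, four-hour ratios can be flat or reversed in well-polarized coated cultures. The draft could therefore select uncoated inserts for the wrong reason. Make marker localization the deciding test:

1. Fix day-28 membranes in 4% paraformaldehyde for 30 minutes.
2. Transfer through 10% and 20% sucrose, 30 minutes each, then 30% overnight at 4 °C.
3. Cut 10 µm frozen cross-sections, stain BEST1 and nuclei, and image at about 63×.
4. Rank surfaces by basolateral intensity/area divided by apical intensity/area, averaged across donors. Correct polarity gives values above one.
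5. If VEGF stays, collect for about 24 hours and treat it as supporting evidence, since longer collection isn't proven to remove coating effects.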